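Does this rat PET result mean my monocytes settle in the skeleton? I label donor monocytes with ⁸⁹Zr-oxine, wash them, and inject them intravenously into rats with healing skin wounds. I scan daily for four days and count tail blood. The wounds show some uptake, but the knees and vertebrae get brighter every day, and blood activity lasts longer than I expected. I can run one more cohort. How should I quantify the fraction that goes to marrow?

**Best answer:** Run that cohort with deferoxamine, starting before the cells go in. Dying cells release ⁸⁹Zr, which circulates and lodges in bone, so your scans could show this pattern with hardly any marrow homing. Killed cells or free isotope would demonstrate the problem, but would leave it in your measurements. Deferoxamine binds the released metal so that it is excreted, apparently without stripping live cells.

1. The mouse regimen is 50 mg/kg intramuscularly, because oral absorption is poor. Agree on a rat dose with your veterinarian and pilot it. Get the injections approved, and alternate legs.
2. Start 30 minutes before the monocytes and dose three times daily through the final scan. Leakage never stops, and zirconium already in bone is hard to retrieve.
3. Give a second group labeled monocytes without chelator. The gap estimates removable background. Expect it to be small for the first few hours and then widen. Lungs should agree, although spleen may read lower with treatment.
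4. Beforehand, check that live monocytes hold label equally in deferoxamine and buffer, at 30 minutes and longer. Use detergent-lysed cells to show release.
5. Inject free ⁸⁹Zr with and without chelator to see what background survives. Most should clear, but some will remain.
6. Run donor-specific qPCR on blood. Convert it to percent injected dose per gram as 100 × cells per gram ÷ cells injected. The areas under the radioactivity and qPCR curves should have a ratio near one. Good correlation can hide a severalfold error.
7. At necropsy, count marrow and bone separately. Real homing should persist under chelation.

The supporting evidence is thin and comes from mice, so these checks matter in rats. Remaining activity may include engulfed debris. Reconsider chelation if kidney function is poor or iron depletion would alter the healing you are studying.

Incidentally, if you ever switch to ⁶⁸Ga, deferiprone is the better chelator.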